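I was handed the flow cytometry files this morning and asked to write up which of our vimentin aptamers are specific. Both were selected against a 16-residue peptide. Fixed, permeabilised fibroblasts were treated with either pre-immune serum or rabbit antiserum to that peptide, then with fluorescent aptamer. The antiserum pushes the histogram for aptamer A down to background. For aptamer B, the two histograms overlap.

Before I fail B, what does this block assume? It needs antibodies to sit wherever B binds. An epitope can be just seven or eight residues long, so our peptide has room for two. The rabbit may have responded to only one, whereas aptamer selection is indifferent to immunogenicity. B could be binding either the vacant stretch or another molecule, and the histograms would look alike.

I need to see whether B binds peptide that antibody is already holding. I'll coat protein A beads with the same antiserum, give half 3 µM peptide for an hour, and wash three times. Both halves get 1 µM aptamer for an hour, with A run separately as my negative control. After three more washes, I'll elute in 0.15 M NaOH, neutralise with equimolar HCl, and run qPCR. Enrichment with peptide for B alone would support separate sites.

Back at the cytometer, a 50-fold molar excess of soluble vimentin should lower B's signal while sparing an unrelated aptamer's. Until both answers are in, I'll record B as unresolved.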